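A hasty reader takes agreement among several three-species analyses as proof of weak gene flow. With one sequence per species, however, that support can disappear once all species are included, possibly because population sizes are poorly estimated. Agreement among runs says little about a restriction that all of them share.

**Exercise**

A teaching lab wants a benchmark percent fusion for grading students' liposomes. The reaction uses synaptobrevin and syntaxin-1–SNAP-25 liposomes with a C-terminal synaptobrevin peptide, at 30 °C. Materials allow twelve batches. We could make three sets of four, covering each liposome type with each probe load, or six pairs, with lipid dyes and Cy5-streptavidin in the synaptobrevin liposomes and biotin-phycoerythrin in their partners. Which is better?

**Solution**

The six pairs resemble the small species sets: they offer repeated agreement under one shared restriction, here the location of the probes. With this peptide, that location tends to yield strong signals that shrink on reversal. Dye transfer without fusion and repeated fusion by a few liposomes are possible but unproven explanations. Six pairs could thus give a precise benchmark that overstates how much fusion we can claim.

Choose the sets of four. Lipid mixing and content mixing can both depend on which population is labeled with what, and neither arrangement is known to be the correct one. Within each set, check that corresponding batches have the same size, lipid concentration, protein incorporation and probe spectra. Run the two arrangements side by side, with 5 µM external streptavidin to mask leakage. If they agree, calibrate before converting to fusion. If they differ by more than the sets do, give students a reference fluorescence trace for each arrangement, with no percent fusion and no average.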